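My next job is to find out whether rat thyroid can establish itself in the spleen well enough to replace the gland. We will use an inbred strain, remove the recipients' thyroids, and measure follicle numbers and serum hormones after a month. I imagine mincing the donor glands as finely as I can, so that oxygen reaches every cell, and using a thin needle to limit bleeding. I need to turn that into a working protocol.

The fine mince is the part I should reconsider. In matched mice, thyroid pieces of about 0.2 mm injected through a 26G needle are gone from the spleen within a month, while 0.5–0.7 mm pieces through wider needles keep intact follicles. Size or delivery could be responsible. Labs do not all get the same result, and rats are another species, so I need a direct comparison within my protocol.

1. I will move each spleen under the skin, vessels intact, a week before grafting. This is workable in mice, though not shown to improve survival.
2. I will cut one batch to 0.7 mm and another to 0.2 mm. The larger size is a practical ceiling for the mouse spleen and is not shown to beat 0.5 mm.
3. I will give both groups equal masses, starting from the mouse recipe of 1.5 mg in 75–100 µL of 0.75% hyaluronic acid. That carrier has no demonstrated survival benefit either.
4. Both batches will go through a 20G needle, which matters most for interpreting the comparison. I will watch for bleeding, and my first fallback will be 0.5 mm pieces through 23G in both groups' needles.
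5. I will examine some spleens on day one. Missing pieces would point to delivery or retention.
6. At four weeks, I will section the rest serially, count intact follicles every 50–75 µm, and look for necrosis. Later loss of only the small pieces would implicate size, and similarly high counts would make fine mincing acceptable with that needle. Dead centers would argue for smaller pieces, since oxygen still limits thick tissue.
7. I will measure T3 and T4, then look for a fall after splenectomy to confirm their source.

I will draft the main rat experiment around 0.7 mm pieces and 20G, and run this comparison before committing the full cohort.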